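Arresting yeast in meiosis is meant to collect plenty of cells with paired chromosomes. During a long arrest, however, some mutants that make few DNA breaks regain the pairing structure, probably because breaks keep accumulating. Their defects then look milder than they are.

Microscopists use PP7 coat protein to tether other proteins to an RNA hairpin. In living cells each molecule stays only seconds, for unknown reasons, so frames taken every fifteen seconds miss most visits. The two cases share no known mechanism, but in both the evidence disappears before anyone looks.

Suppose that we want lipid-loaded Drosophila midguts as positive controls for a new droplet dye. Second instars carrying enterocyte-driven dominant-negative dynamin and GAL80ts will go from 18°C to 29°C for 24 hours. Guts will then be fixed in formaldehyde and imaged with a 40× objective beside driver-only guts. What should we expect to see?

This plan leaves a long, unobserved stretch after the trigger, during which a living system can undo its first response. The day of induction corresponds to the yeast arrest, and lipid loading to a visit that falls between frames. We should suspect weak loading, for which a good dye might be blamed. Unlike the recurring hairpin visits, loading follows a trigger that we control, so one well-timed harvest can catch it.

In fact, expect few droplets. They accumulate within three to six hours of blocking dynamin but are strongly reduced by 24, possibly because lipid uptake fails as well as export. Prepare the controls as follows.

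1. Rear larvae almost to the harvest stage at 18°C.
2. Transfer both genotypes to prewarmed food at 29°C.
3. Dissect at about six hours, when large droplets should fill most of the posterior midgut.
4. Confirm loading in siblings with Nile red. If it is weak, try earlier times first.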